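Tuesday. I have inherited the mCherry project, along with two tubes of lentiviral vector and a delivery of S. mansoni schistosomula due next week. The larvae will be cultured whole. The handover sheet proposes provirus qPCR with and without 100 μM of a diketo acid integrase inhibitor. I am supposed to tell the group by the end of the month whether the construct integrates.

What would I conclude if the two groups matched? Very little, since that is the likely outcome in these larvae even when integration happens. Borrowing AZT would not rescue me, nor would nevirapine, which skips activation altogether. The basis for this expectation is slim, so I can run the inhibitor on the side. A mammalian plate would check my stocks, though it cannot show drug action inside a worm.

My real negative has to be disabled before it meets the larvae. I'll DNase-treat the vector and give one group an equal dose heated to 65°C for two hours. Their early and late cDNA should be around background at 36 hours. With each of two retrotransposon anchor sets, I'll calculate preamplified copies over equally diluted, unamplified copies, wanting active well above heated.

I also need to book junction sequencing. My filter will be vector end plus at least 30 unique host bases, mapping quality 30, deduplicated and merged within 250 bases. Perhaps a tenth will show the terminal LTR CA directly against host DNA. Finding those, with heating abolishing the signal, lets me answer yes.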